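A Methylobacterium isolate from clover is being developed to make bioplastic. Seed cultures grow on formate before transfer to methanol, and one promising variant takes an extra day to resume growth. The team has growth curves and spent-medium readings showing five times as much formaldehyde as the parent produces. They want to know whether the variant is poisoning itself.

Start with how formaldehyde reaches the medium. Cells make it from methanol, consume some and release some. The medium accumulates that net release, whose rate is roughly permeability × the concentration difference across the envelope.

Either factor can raise the reading. An overloaded cell releases more, but so does a leaky cell with a normal internal pool. Both may lag, one from damage and the other from lost carbon. Separating them therefore requires internal concentration and survival.

Internal concentration is an amount divided by cell volume. Stalled cultures supply few cells, so inoculate both strains near OD600 0.2, allowing over 5 mL per sample. Match lanthanides, which can lower internal peaks. Because those peaks can precede external ones, and the parent may spike too, sample both every two to three hours throughout the lag, recording OD600 and colony counts.

To obtain the amount, promptly pellet 5 mL at 16,000 × g. Remove all supernatant, saving it for Nash formaldehyde and formate assays. Resuspend in a small, recorded volume of 25 mM Tris-HCl, pH 8.0, with 150 mM NaCl, chosen so the parent reads clearly above blank. Bead-beat for five one-minute rounds, each followed by two minutes on ice, and spin out debris. Incubate triplicate 50 µL portions with 50 µL of 34 mM Purpald in NaOH for 20 minutes. Add a fixed volume of 33 mM sodium periodate and read at 550 nm against fresh 0.1–100 µM standards.

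Lysis diluted the cells' contents, so reversing that dilution gives:

Internal concentration = lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume from microscopy).

This assumes nothing was lost or added, so check spike recovery and estimate carryover as residual medium volume × external concentration. The result combines periplasm and cytoplasm.

An internal excess with declining viability supports toxicity. Normal levels and survival, with high external formaldehyde and formate, suggest carbon loss. These interpretations rest on correlations in a few M. extorquens mutants, so judge against the isolate's own parent.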